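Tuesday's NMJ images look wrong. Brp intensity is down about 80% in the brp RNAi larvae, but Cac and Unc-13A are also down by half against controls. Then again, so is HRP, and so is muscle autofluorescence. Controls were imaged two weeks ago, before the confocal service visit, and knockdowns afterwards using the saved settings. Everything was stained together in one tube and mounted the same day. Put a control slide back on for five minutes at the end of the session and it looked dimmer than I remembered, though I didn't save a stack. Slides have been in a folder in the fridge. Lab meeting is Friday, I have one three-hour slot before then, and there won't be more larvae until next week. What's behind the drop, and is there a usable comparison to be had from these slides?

The service almost certainly changed the microscope's sensitivity, since brp RNAi wouldn't halve autofluorescence. Correcting for that puts Brp down roughly 60%, with Cac and Unc-13A about unchanged. Your slides were stained together, so they should still give a valid comparison.

- Let the lasers warm up, then retake one control with the saved settings. A halving against its old stack confirms a technical drop.
- Reset to just below saturation on controls, then alternate genotypes at fixed settings. Aim for eight to ten previously unimaged NMJs each, on the same muscle across several larvae.
- Measure background-subtracted intensity per punctum, without relying on a Brp mask, and check that HRP now matches.

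If the slot falls through, show HRP-normalized values on Friday as provisional, since channels may have shifted unequally.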